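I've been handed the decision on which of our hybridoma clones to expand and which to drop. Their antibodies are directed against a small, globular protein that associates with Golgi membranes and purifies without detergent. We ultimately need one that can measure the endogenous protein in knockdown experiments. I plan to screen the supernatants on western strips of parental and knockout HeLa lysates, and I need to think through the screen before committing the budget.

Dropping a clone is permanent, so a blank strip has to mean something. If I make every strip from boiled lysate, I could throw away an antibody that would have done the job. Native ComFC from H. pylori is similarly small and membrane-associated, and with one antibody its band disappears on boiling but is there without it. I have no such knowledge of our Golgi protein, so I'll build the comparison into the first screen.

I'll make both lysates cold with protease inhibitors, add SDS buffer, split them, and boil one half of each. Each supernatant gets four equally loaded lanes from one gel, loaded promptly. I can't test just one clone and generalise, since the antibodies may differ.

I'll score only bands that the knockout lacks, allowing for odd migration without heat. Where both treatments are blank, I'll estimate sensitivity using folded, purified protein spiked into unboiled lysate before ranking that clone.

I'll expand the clones with the clearest specific band under either treatment. Those that lose signal with heat will be used on unboiled samples, and the rest on boiled ones.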